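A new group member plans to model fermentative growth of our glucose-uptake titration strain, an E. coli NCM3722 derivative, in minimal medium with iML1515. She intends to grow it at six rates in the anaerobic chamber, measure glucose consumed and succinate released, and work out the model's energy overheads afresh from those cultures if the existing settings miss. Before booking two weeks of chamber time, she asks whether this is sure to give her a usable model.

Yes, for the conditions she measures, this is the right fix, and it works whichever explanation of the aerobic–anaerobic difference is correct. With this strain background and model, fitted ATP maintenance grows with growth rate in air, to around 70 mmol/gDW/h. Under fermentation it sits near 20 and hardly changes. Other labs' results are mixed, however, so she may not need the whole series.

1. **Grow the fastest anaerobic culture first.** Record growth rate, glucose uptake and succinate secretion. The gap is largest in fast growth, making this the most sensitive test.
2. **Test the existing parameters.** Shut off oxygen uptake, hold growth and succinate at the measured rates, and solve for minimum glucose uptake. Agreement within error means that the aerobic values can stay for that condition.
3. **If they miss, measure the other five cultures.** Several growth rates are needed because a single point cannot separate a slope from an intercept.
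4. **Fit both maintenance terms.** Write total maintenance as slope × growth rate + intercept. Constrain each culture as in step 2, and choose the pair that minimises the squared differences between predicted and measured uptake. Leave both free, because simply shrinking the aerobic line would retain its rising shape.
5. **Report the values as fitted parameters.** They collect all the ATP that the model makes beyond its listed costs and are not direct measurements of ATP use. Inefficient respiration and futile cycling remain unproven explanations for the larger aerobic figure.
6. **Record the strain, medium, model and growth range with the fit.** It cannot be assumed to hold in chemostats, near zero growth, with traces of oxygen or during nitrate respiration.

She should book the chamber, run the fast culture first, and complete the series and refit if that culture contradicts the existing values.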